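A stripe assay is meant to reveal which growing neurons respond to a guidance protein. Cells settle on alternating coated and uncoated lanes, and the experimenter counts where they end up. A coating that drives one population away can leave a second evenly spread, yet that second population collects on lanes coated five times more strongly.

The difficulty extends beyond neurons. Responders have different thresholds, so a dose proven on one cannot establish that another is indifferent.

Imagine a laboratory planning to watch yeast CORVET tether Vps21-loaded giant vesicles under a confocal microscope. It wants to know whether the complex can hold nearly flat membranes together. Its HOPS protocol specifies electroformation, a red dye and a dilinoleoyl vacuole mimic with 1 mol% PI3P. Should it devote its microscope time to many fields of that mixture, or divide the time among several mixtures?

Once again, one dose, inherited from another responder, would deliver the verdict. PI3P is the coating, HOPS the readily repelled population, and CORVET potentially the overlooked one. If the vesicles stayed apart, the laboratory might announce that CORVET requires curved membranes when it merely lacked a lipid.

Dividing the time is wiser. On 100 nm liposomes, CORVET needs about 10 mol% PI3P to tether efficiently. Unlike the stripes, it is not rescued by dose alone: a bare dilinoleoyl PC/PE mixture fails even then. The requirement on giant vesicles may differ, and must be checked. Keep the complete dilinoleoyl background, and try 1, 5 and 10 mol% PI3P, setting PC to 47.6 minus that figure. Image Rab-free vesicles at each level. If PI3P is limiting, Rab-dependent contacts should become more frequent as it rises.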